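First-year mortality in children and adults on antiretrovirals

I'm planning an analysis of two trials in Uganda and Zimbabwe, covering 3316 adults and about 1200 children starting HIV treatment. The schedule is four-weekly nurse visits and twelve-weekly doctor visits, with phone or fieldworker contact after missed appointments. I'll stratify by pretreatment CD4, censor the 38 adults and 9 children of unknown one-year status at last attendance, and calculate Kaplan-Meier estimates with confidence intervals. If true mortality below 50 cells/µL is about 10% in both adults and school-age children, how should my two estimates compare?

Kaplan-Meier estimation assumes that censored participants have the same subsequent risk as those who remain. People who disappear may instead have died, which would pull the estimates down, so the question is how many deaths could be hidden.

Only about 1.1% of adults and 0.75% of children have unknown status. If losses below 50 cells/µL occur at similar rates, even the death of every missing person would add only about one percentage point to each estimate. If losses were twice as common there and half had died, the effect would be much the same. The bias also runs in the same direction in both groups, leaving little effect on their difference.

Sampling error will be larger. For illustration, 1000 adults and 150 children in this stratum would give 95% intervals of roughly ±2 and ±5 percentage points. Censoring at last attendance is therefore reasonable.

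Your two estimates should be similar, both near 10% and differing mainly by chance, with a wider confidence interval for the children.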